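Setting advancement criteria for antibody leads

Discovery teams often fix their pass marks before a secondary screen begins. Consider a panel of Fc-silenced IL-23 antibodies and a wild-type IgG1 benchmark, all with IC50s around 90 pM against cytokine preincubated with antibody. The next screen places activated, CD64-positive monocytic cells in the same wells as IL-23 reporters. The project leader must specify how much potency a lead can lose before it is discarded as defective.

Center the provisional pass range for silenced leads on ten times their soluble IC50, and expect the benchmark to stay near 90 pM. A five- to twentyfold rise, here 450-1,800 pM, is compatible with a sound binder.

A cutoff close to 90 pM could eliminate every lead. Preincubation gives an antibody a head start that disappears when neighboring cells keep supplying fresh cytokine. The benchmark appears to escape this penalty because CD64 holds it at the source. That preserves its potency, with little or no gain over the soluble value.

Before fixing the cutoff, titrate the benchmark, one lead and their Fc-swapped counterparts through twelve threefold dilutions from 180 nM. Test them both in co-culture and after premixing with conditioned medium. For each, divide the co-culture IC50 by the premixed IC50. Judge the leads against the shift of the silenced benchmark.

This calibration is needed because the expected range rests on one cytokine and one producer line. A wild-type advantage in these wells does not establish an advantage in patients.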